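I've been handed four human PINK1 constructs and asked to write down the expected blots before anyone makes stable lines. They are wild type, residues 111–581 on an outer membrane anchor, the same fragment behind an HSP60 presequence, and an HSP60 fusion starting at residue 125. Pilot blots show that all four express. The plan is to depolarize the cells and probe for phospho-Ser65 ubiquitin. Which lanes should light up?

My first instinct is the anchored one, since it accumulates and such fusions reportedly recruit Parkin. But activation seems to require engagement with the TOM import complex, which the anchor bypasses. I'll predict plenty of uncleaved protein and little or no phospho-ubiquitin, even after depolarization.

Both HSP60 fusions go through TOM, so their boundaries decide. Residues 111–135 form a predicted helix that packs against the C-terminal extension, and starting at 125 removes over half of it. That leaves wild type and HSP60–PINK1(111–581) as my expected positives.

I need knockout cells, matched expression and a kinase-inactive D384A control. I'll compare vehicle with 10 µM CCCP for three hours, checking depolarization by OPA1 cleavage and import by basal PINK1 cleavage. Mitochondrial PINK1, phospho-Ser228 PINK1 and phospho-ubiquitin each get measured separately, then normalized to a mitochondrial loading control and to depolarized wild type.

The anchor prediction rests on narrow evidence, and labs disagree, so that lane needs running. If it lights up, I'll titrate expression and compare phosphorylation with Parkin recruitment.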